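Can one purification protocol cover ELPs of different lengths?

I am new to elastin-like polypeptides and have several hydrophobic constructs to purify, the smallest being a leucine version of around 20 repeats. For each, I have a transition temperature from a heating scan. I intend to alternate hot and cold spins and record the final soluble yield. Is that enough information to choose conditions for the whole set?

Those transition temperatures come from warming a solution until particles appear, whereas your yields will come from whatever stays in the supernatant after cooling and spinning. The first measurement does not tell you when the particles come apart. For short, hydrophobic ELPs, that can take a much lower temperature, possibly below freezing. Anything still aggregated can leave with the contaminants and look like poor expression.

Ordinary cold resuspension generally suits leucine chains of about 80 repeats and up. Handle your smallest one differently, especially above roughly 0.4 mg/mL. Give it as little time above its transition as possible, counting time on the bench, and cool the hot-spin pellet straight away. Take it up in ice-cold buffer, below that concentration if you can. Then sonicate it in an ice-filled bath before the cold spin, trying 30 minutes first.

Not every lab sees the same pattern, so test yours. Spin a small sample cold and load the pellet beside the supernatant on a gel. A strong product band in the pellet calls for more cold buffer and more sonication.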